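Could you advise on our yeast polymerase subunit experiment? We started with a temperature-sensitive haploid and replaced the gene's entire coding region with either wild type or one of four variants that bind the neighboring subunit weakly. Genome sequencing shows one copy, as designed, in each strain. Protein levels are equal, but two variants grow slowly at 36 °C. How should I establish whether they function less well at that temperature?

Slow growth in such assays comes from a variant's own shortcomings or from lingering temperature-sensitive protein occupying its partner. Lingering protein can also disguise defects in proteins that self-assemble. Experience varies between labs, so wherever that allele remains, check by depleting or deleting it.

Your replacement already eliminated the allele, so proceed normally. Measure exponential growth rates for several independent isolates at 36 °C and divide by the rate of the wild-type replacement. A reproducible shortfall shows reduced function of that variant at that temperature.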